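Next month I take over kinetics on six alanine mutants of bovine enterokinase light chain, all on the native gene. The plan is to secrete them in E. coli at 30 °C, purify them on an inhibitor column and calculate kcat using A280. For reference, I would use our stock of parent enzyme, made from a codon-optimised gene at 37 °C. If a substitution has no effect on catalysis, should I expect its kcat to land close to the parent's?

I can't count on that. With different codons and expression temperatures, even the same protein can come out severalfold apart in apparent kcat, despite the column. Native genes often give higher values at 30 °C than at 37 °C, but direction depends on variant and gene version, and reproducibility between preparations isn't established. A neutral substitution could therefore look important.

I'll remake the parent from the native gene at 30 °C alongside the mutants. That alone won't prove an effect, so I'll check interesting differences against independent preparations, compare kcat/Km and titrate active sites where I can.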